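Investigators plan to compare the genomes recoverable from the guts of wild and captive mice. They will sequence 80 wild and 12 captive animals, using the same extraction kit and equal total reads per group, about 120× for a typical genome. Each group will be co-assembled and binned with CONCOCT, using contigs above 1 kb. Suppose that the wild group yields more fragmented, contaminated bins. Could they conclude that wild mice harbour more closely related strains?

Model answer: Equal totals conceal unequal subdivision. The more finely a count is partitioned, the noisier each part becomes in proportion, and an analysis that approximates those parts as continuous can deteriorate with no change in the thing measured.

Captive mice receive 10× each and wild mice 1.5×. Near zero coverage, noise and pseudocounts distort the log profiles that CONCOCT clusters. The design could itself give the wild group poorer bins, which would then be misread as strain diversity.

The conclusion is therefore unsupported: distributing the same reads over many shallow samples can impair coverage-based binning. Not every laboratory finds this, so the investigators should simulate one community at 120×, split 12 ways and 80 ways. A lower adjusted Rand index with 80 would show that design alone can produce such a gap.

A fairer comparison would use 12 animals per group at 10×, each with its own coverage profile. If broad sampling is essential, they should match the groups' sample numbers and fit a multinomial mixture to raw counts, which profits from more samples, while assessing strains separately from sequence variants.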